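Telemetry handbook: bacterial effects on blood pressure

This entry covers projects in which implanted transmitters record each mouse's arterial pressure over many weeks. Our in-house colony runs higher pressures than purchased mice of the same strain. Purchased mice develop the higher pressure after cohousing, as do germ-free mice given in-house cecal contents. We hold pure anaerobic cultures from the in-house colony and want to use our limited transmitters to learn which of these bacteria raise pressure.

1. Reserve the transmitters for in-house mice, whose pressure you will lower with an antibiotic before adding isolates back. This choice matters most. Cohousing and cecal transfer move many species together, whereas one isolate may need partners that purchased and germ-free mice both lack. In treated in-house mice, those partners may survive or regrow.

2. Pilot the drug, starting with vancomycin at 0.25 g/L in drinking water for two weeks. The excess pressure should disappear, and sequencing should show depleted candidates with part of the community spared. A drug that removes partners could hide a driver.

3. Record after withdrawal for the full planned assay, because spontaneous rebound would mimic a hit. If no antibiotic gives lasting suppression, test pools and leave-one-out mixtures in purchased mice instead, and regard single-isolate negatives as inconclusive.

4. Stop the drug and gavage one isolate per group daily for eight days. Each day, pellet 10 mL of a 48-hour anaerobic culture, resuspend it in 1 mL of saline, and give 200 µL per mouse. House groups apart to prevent exchange.

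5. Run untreated and antibiotic-only in-house mice alongside, both given saline. They define the full trait and the baseline. A mouse's earlier trace cannot replace them, since age and handling also change pressure. Give further treated groups an unrelated commensal to test specificity, or the pooled isolates to test the collection.

6. Using matching recording windows, calculate the fraction restored as (isolate − baseline) / (untreated − baseline). A value near one means full restoration. Sequence feces too, because effective isolates may shift the community back toward its untreated state.

7. Try hits in purchased and germ-free mice last. Failure there suggests dependence on context and leaves the hit standing.

Support for this design is limited to a different trait and does not separate missing partners from poor engraftment. Check restoration with the pool and measure colonization before committing every transmitter.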